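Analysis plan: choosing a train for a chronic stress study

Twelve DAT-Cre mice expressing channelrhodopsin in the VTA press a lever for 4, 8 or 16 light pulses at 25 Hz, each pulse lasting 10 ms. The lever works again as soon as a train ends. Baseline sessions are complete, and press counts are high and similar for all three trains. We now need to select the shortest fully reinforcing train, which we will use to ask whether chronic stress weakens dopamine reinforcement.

The lever re-arms immediately, so these counts may reflect how fast the mice can press. Even modest trains can reach that ceiling, which could also conceal a stress effect. We will therefore choose the train after testing which ones sustain pressing across a short wait.

1. We will confirm stable rates with immediate re-arming and remove any training cue, since cues can support pressing themselves.
2. We will add a 1 s lockout from train offset. Presses during trains and lockouts will go unrewarded and be logged separately.
3. Each session will test one train in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. Recovery in the last block will argue against fatigue.
4. We will square-root transform press counts from each block's last five minutes and test the within-subject interaction of train length and lockout. Trains earned is less sensitive because the schedule caps it.
5. If all trains stay near baseline, we will lengthen the lockout slightly. If all approach extinction rates, we will shorten it.
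6. We will calculate duration as D = (pulses − 1)/frequency + pulse width, and availability per five minutes as 300/(D + lockout), with times in seconds. A 1 s lockout allows about 265 of the shortest trains and 186 of the longest, so availability cannot explain less pressing for short ones. We will also check that any long-train advantage survives excluding presses during stimulation.

The 1 s value rests on limited mouse evidence, and labs differ. Waits of 3 s can suppress mice, while gradually trained rats can work on 20 s intervals. We will also pilot random ratios of 5–10, which can separate frequencies in rats but are unproven for durations. Heavier requirements can collapse responding.

The stress study will use the shortest train that holds pressing near baseline at a lockout where weaker trains fail.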